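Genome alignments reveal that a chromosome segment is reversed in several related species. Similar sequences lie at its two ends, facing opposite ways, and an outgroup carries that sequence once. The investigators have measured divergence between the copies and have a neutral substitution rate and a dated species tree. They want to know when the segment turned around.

Two copies, each changing at rate r, reach corrected divergence K = 2rT, so T = K/(2r) dates duplication. Staggered breaks duplicate and invert simultaneously. Alternatively, tandem copies arise after the outgroup splits, wait a time W, and are separated by an inversion that flips one. The layout is the same, but the inversion's age is T − W.

Breaks between duplicates are too common to assume W = 0. Therefore, place the inversion between its carriers' common ancestor and their split from the nearest noncarriers. Treat T as an approximate maximum unless shared intergenic sequence and truncated genes support simultaneous origin.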